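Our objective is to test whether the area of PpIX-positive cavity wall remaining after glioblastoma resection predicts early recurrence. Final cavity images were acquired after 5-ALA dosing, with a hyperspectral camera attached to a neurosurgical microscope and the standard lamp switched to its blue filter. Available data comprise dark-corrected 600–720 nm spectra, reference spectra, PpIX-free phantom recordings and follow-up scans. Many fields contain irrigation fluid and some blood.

Each recorded spectrum combines porphyrin emission, tissue autofluorescence and reflected lamp light that escaped the excitation filter. Autofluorescence declines across the window, whereas leakage increases and may dominate on wet surfaces. Dark subtraction does not remove it.

**Spectral model.** We will fit nonnegative PpIX and photoproduct components together with b₀ + b₁(λ − 660)/60. Both background coefficients will be unrestricted. A non-increasing baseline would widen uncertainties and probably erase faint deposits, making positive area depend on glare.

**Positive area.** Coefficient covariance will be estimated as s²(AᵀA)⁻¹, from residual variance s² and design matrix A. A pixel will count when its PpIX amplitude exceeds its own 99.99% confidence half-width. No universal concentration threshold will apply, because blood greatly reduces sensitivity. Heavily bloodied regions will be reported as indeterminate.

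**Checks.** The size of the baseline bias is not established, so we will refit blanks containing added PpIX signals. Curvature will be introduced only if blank residuals show systematic structure.

**Outcome.** Area will then be related to time to recurrence, without treating positive pixels as histologically proven tumour.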